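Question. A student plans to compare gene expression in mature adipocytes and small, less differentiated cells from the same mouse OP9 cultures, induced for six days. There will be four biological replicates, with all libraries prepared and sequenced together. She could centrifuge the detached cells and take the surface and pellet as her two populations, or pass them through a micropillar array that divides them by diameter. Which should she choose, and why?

Model answer. Batch effects are the familiar concern, but processing all libraries together deals with them.

The important issue is that each population is defined by where it is collected. Whenever target cells fail to arrive there, they are undercounted, and those that do arrive may be atypical. Monocytes labelled with a perfluorocarbon imaging emulsion, for example, become scarce in harvested samples, possibly because they stay on the flask, although loss of their identifying marker could also explain it.

The cells left behind here would be adipocytes that fail to rise. They would be missing from the surface sample and would also contaminate the supposed progenitors. She would obtain little adipocyte RNA, and might conclude that immature cells already express adipocyte genes strongly.

She should choose the array. Six-day OP9 cultures pellet at all stages, about 7–40 µm, with many cells exceeding 35 µm. Harvesting and washing a floating layer suits cultures that form one, as human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cells can. What accounts for the difference is unknown, so she should inspect both fractions of any spin before discarding either.

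She should calibrate the array with her own cells, starting from 42 µm gaps and a one-fifteenth row shift for a 19 µm cutoff, and feed it a stirred, filtered suspension. Before extracting RNA, she should compare both outputs with an unspun aliquot, judging maturity by size and droplet appearance together.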